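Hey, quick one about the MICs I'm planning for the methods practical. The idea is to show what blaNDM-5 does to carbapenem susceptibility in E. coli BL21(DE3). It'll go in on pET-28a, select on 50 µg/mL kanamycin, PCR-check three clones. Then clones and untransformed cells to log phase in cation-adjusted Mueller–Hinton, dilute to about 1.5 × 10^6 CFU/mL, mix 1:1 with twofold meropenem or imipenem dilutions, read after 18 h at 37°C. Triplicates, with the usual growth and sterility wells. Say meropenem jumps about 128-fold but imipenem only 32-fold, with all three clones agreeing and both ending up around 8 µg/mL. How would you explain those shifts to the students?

I'd tell them that NDM-5 makes the cells resistant to both drugs, and that meropenem's fold shift is bigger because it started lower. Working back from 8 µg/mL, the baselines are about 0.06 µg/mL for meropenem and 0.25 µg/mL for imipenem, which is the usual pattern for susceptible E. coli.

NDM-5 is a zinc-dependent β-lactamase that hydrolyses both efficiently, and leaky T7 expression can supply enough without IPTG. Once it's present, the MIC depends largely on how much drug is needed to outpace hydrolysis, so the two can end up together. The 128-fold versus 32-fold difference doesn't show that the enzyme prefers meropenem.

Since your comparator is untransformed, someone may ask about the vector itself. Its kanamycin marker modifies aminoglycosides and does nothing to carbapenems, and plasmid burden might move an MIC by roughly one dilution, about the assay's normal scatter. You have five and seven dilutions, with three clones agreeing, so you can confidently credit the shifts to NDM-5.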